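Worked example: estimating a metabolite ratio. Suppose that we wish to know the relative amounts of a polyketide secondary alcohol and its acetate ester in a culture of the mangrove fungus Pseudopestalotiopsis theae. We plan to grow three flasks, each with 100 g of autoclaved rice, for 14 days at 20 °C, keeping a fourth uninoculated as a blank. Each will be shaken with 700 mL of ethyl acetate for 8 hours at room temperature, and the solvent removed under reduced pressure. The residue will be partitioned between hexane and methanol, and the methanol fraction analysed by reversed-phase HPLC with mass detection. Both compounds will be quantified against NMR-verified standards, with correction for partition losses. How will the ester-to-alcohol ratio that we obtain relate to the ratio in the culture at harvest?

My first question is whether the solvent could make the ester, since ethyl acetate is an acetyl donor in vast excess and the uninoculated blank contains no alcohol to reveal this. Transesterification of a secondary alcohol, however, needs strong acid, base, heat or an enzyme. Eight hours at room temperature with mildly acidic, wet rice should give negligible chemical conversion.

Fungal lipases could survive, but one would have to accept this particular polyketide while water competes for the acetyl enzyme and the alcohol is diluted into 700 mL of solvent. To move a ratio of 1:2 by a fifth, roughly 6% of the alcohol would have to react. That is possible, but I have no reason to expect it here. It would matter more if the ester were only a trace, in which case I would extract a portion with acetonitrile for comparison.

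I also consider the reverse reaction in methanol, but an ordinary secondary acetate survives brief handling in neutral methanol. The standards and recovery corrections already cover differences in ionisation and partitioning.

I therefore expect the corrected ratio to approximate the ratio in the culture at harvest, within analytical error, and I would proceed as planned.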